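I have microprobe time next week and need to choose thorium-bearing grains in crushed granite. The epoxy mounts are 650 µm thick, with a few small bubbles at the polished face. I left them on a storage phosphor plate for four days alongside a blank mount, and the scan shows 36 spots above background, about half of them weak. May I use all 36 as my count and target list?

Yes, use all 36. Bubbles in mounts thicker than about 100 µm are a concern in high-voltage gas detectors, where they can produce false hotspots, probably by charging and discharging. Those measurements need each spot's count rate followed through the run. Your phosphor plate stores energy passively, so the bubbles cannot act that way, and you have no reason to thin the mounts.

I would prepare for the session as follows.

1. Record the background from your blank and the criterion you used to accept spots.
2. Register the scan to an image of each mount, using its edges to check the orientation.
3. List the coordinates of the grain beneath each spot. Where a spot covers several grains, note every candidate.
4. Check the candidates for thorium and uranium, since the plate does not identify the emitting element. Include weak spots, which may be smaller or less active grains.

Report 36 detected spots with the area, thickness and exposure time. If one lacks a microprobe match, record it as unidentified, because its source may lie below the polished surface.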